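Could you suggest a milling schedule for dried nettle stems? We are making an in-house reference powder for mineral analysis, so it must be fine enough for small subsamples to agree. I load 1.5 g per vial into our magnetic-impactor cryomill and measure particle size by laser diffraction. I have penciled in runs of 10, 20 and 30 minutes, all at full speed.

Compare speeds before you compare times. A magnetic impactor can produce its finest powder well below full speed, so your series could level off at a needlessly coarse size that longer milling will not fix.

Run separate 1.5 g loads at 8, 10, 12 and 15 per second, holding each to four 3-minute cycles. Select the lowest surface-weighted mean, D[3,2], and then adjust time at that speed until the gains stop. This advice rests on limited experience with root, so check the best speed and those either side on new loads of stems.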